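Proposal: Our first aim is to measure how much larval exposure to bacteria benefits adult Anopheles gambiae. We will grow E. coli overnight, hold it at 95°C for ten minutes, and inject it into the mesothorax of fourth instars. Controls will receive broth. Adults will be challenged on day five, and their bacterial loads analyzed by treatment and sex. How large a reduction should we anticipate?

Review: Males carry higher loads than females, which could blur a comparison, but you already account for sex.

The forecast turns instead on giving a single, perishable stimulus well before you look for its effect. Once a host has disposed of something that cannot replace itself, any response that needed its presence will subside. Your heating step makes the inoculum just such a material, and the whole of metamorphosis separates it from the challenge.

You should therefore anticipate almost no reduction, which would badly understate what larval infection can do. Heat-killed E. coli leaves these adults much like wounded controls. With live cells, expect loads about 60% lower in females and 80% lower in males. Undegradable beads also protect, so the stimulus probably has to endure, though it need not be alive. These expectations rest on limited evidence.

I recommend injecting about 34,000 live colony-forming units in 69 nL as your principal treatment. Use a tetracycline-sensitive strain, then challenge with a resistant one and count on tetracycline. Run the heated culture and 1 µm microspheres alongside it, to see whether protection follows durability in your colony.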